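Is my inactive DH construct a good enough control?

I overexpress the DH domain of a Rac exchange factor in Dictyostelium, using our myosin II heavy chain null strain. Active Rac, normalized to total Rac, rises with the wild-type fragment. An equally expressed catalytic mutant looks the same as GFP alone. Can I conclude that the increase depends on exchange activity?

Yes. Dead DH domains become questionable controls where myosin II binds and restrains endogenous exchange factors, because the fragment may compete for myosin and set them loose. That behavior is not seen by every lab, and comparing mutant with GFP is how to check for it in other backgrounds.

Your strain lacks Dictyostelium's only myosin II heavy chain, so no such reservoir exists. Keep your mutant as the negative control, plot active over total Rac relative to GFP across independent experiments, and interpret the wild-type increase as dependent on exchange activity.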